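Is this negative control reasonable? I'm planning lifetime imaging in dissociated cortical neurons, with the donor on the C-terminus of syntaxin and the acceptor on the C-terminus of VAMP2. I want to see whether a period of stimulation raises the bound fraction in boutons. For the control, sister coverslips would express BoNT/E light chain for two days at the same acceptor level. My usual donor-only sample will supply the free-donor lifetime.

Yes, that control is sound. What decides it is where your fluorophores sit.

Toxin-treated boutons cause trouble when the tags are N-terminal. In cortical cultures, those pairs lose their shaft FRET after the third SNARE is cut, but boutons remain about 12–16% bound. In that design, only the donor-only boutons give the zero, and the leftover is reported as toxin-resistant FRET, with no claim about release readiness or binary complexes.

Your tags are C-terminal. On syntaxin and VAMP2, they report cis complexes, which exist after fusion and are supplied by exocytosis. BoNT/E stops that supply, and this signal falls to about zero in boutons as well as shafts. There is no bouton hotspot for you to allow for.

Fit the decays with your free-donor lifetime as usual, keep the acceptor levels matched, and compare stimulated with unstimulated boutons. Read an increase as more post-fusion complex. Go ahead with the BoNT/E coverslips as your negative control.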